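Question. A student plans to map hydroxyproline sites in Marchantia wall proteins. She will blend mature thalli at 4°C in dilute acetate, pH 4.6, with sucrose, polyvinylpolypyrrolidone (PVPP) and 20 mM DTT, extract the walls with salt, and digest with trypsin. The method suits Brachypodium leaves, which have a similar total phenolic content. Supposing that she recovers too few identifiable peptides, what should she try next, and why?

Model answer. The method is being moved to a new material while its chemical safeguard operates under unfavourable conditions. A feeble safeguard can go unnoticed for as long as samples make little demand on it. In a more reactive sample, side reactions modify the analyte at the first step, although the loss is only recognised at the last.

The safeguard here is DTT, which acts through its thiolate form. With a pKa of 9.2, it is almost entirely protonated at pH 4.6. Marchantia probably makes greater demands on it through wall-retained phenolics and abundant polyphenol oxidases and peroxidases. Whatever the exact mechanism, its extracts can brown severely despite DTT, and matching phenolic totals offer no assurance. Oxidized phenolics attach to proteins and hinder both recovery and identification, so she would miss sites and might blame the trypsin.

She should inspect the extract before trying another protease. If it is dark, she should start again from intact thalli, since gel filtration does not remove the products. Just before grinding, she should add 10 mM TCEP, a reductant effective in acid, alongside the 20 mM DTT and roughly 1% PVPP, and readjust to pH 4.6. This markedly lightens the extract, though any gain in identifications is unmeasured. She should confirm distinct, reproducible SDS-PAGE bands and then repeat the digest.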